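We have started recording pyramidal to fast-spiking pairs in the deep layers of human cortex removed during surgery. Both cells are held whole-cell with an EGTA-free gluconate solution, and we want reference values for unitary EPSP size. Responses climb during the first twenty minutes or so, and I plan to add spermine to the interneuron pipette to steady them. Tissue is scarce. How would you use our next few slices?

Find out which cell is changing before adding spermine. In rat layer 5A, presynaptic dialysis appears to increase release without any chelator, nearly doubling EPSPs, yet layer 2/3 connections stay stable. You therefore cannot borrow a mechanism for human tissue.

Hold an interneuron for at least 45 minutes, then patch a fresh connected pyramidal cell. Separately, keep the pyramidal cell and replace the interneuron. Whichever replacement restarts the climb identifies the likely source. If it is pyramidal, with failures and paired-pulse ratio falling, postsynaptic spermine is unlikely to help. Take reference values soon after pyramidal break-in and report plateau values separately.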